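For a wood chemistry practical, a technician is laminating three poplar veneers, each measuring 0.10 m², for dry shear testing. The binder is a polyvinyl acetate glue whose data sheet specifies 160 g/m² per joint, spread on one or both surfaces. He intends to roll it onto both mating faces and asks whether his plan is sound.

1. What is the customary approach, and when does it fail?

Spreading both faces helps wet the wood, but it can cause severe delamination when citric acid alone bonds poplar. Such joints need one treated face against an untreated one.

2. Does that concern apply here?

It does not, because his binder is polyvinyl acetate. This forms its own adhesive film, whereas citric acid relies on reacting with the wood.

3. How should he proceed?

He should coat both faces as planned, using 8 g on each, and press according to the data sheet.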